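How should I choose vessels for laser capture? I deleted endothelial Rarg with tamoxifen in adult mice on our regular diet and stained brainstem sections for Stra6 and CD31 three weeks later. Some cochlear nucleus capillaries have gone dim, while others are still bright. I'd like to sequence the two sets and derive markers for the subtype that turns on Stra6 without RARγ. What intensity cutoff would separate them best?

Images like yours arise when mice eat vitamin A all their lives, build up Stra6, and only then lose the receptor. That expression can remain for weeks, so your bright capillaries may simply have started brighter. No cutoff distinguishes them from independent responders, and your markers could describe a subtype that doesn't exist. Waiting longer is unreliable too.

Select vessels from animals whose induction comes after deletion. Feed vitamin A-free food from embryonic day 14 onward, monitoring the pups' health. At four weeks, give both knockouts and Cre-negative siblings three daily intraperitoneal doses of 2 mg tamoxifen. Supply 14,000 IU/kg vitamin A at five weeks and collect at six, leaving some of each genotype depleted.

Those depleted mice should be dim, and refed controls should be as bright as always-supplemented ones. Check both, as the supporting evidence is limited. Then calculate dependence as 1 − (knockout increase / control increase), measuring each increase over its depleted baseline.

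Sequence only if bright vessels reappear in knockouts and have really lost Rarg. Whether some vessels maintain existing Stra6 without it is a separate question.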